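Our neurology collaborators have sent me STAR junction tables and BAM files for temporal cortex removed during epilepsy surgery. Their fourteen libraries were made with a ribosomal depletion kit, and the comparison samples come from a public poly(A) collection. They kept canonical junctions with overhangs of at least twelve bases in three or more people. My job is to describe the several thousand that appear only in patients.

Only the patients' libraries were depleted, so they hold much more intronic repeat RNA. STAR can bridge neighboring repeat copies with nonexistent introns that satisfy all three filters, affecting perhaps five to eight times the share of spliced alignments seen with poly(A).

I need EASTR on both cohorts first, to compare 100-base windows around each junction's ends and count genomic copies of the matches. Simply excluding repeats would lose real junctions. After deleting flagged alignments, I'll rebuild the patient-only list, remembering that the kits could still explain what survives.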